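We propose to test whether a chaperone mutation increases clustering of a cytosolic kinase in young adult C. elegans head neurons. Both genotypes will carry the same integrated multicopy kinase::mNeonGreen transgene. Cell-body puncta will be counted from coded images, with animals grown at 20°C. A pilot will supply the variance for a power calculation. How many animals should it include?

Reviewer's comment: Scoring bias is covered, since the images are coded.

My concern is that one labelled form represents the kinase throughout. Adding a whole protein domain can block normal contacts or introduce new ones. Builders of fluorescent sensors meet this when inserting fluorescent proteins into a binding protein's moving loops yields few working sensors, probably because folding or closure is disturbed.

Here the added domain could supply the very thing being counted. Despite being monomeric in vitro, unfused mNeonGreen forms largely immobile foci in some of these cell bodies, probably by aggregation. Counts could be inflated, and a genotype difference might reflect how the mutant handles the tag. More animals would only make that error more precise.

Postpone the power calculation. First image mNeonGreen alone in both genotypes, matching promoter, level and age. Also compare the fusion with a monomeric EYFP (A206K) version at similar, preferably single-copy, expression, since that fluorophore stays diffuse. Reducing copy number alone leaves weaker foci. Size the pilot around puncta that survive the swap and are absent from the tag-only control.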